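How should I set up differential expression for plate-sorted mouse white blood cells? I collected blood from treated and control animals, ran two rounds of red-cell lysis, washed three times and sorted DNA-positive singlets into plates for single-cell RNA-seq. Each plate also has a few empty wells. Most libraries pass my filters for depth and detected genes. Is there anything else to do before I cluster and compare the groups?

Best answer: Measure haemoglobin transcripts in every well and include their level in your model. Even with your preparation, roughly 40% of passing wells may carry them, sometimes abundantly.

Your gate confirms that a nucleus was present. Red cells and reticulocytes have none, so they can slip into the same drop as a leukocyte. The leukocyte gets the well through your filters, while the passenger's globin uses up reads and distorts expression and gene detection.

1. Calculate log(normalised counts per million + 1) for Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, and average the four values for each well. Record globin's fraction of total counts too.
2. Draw histograms of the score and each gene. A peak near zero plus higher peaks where the genes rise together suggests co-sorted cells. An even background shared by your empty wells suggests ambient RNA.
3. Cut at your own valleys to define tiers, since depth and scaling move the peaks. Without valleys, use the continuous score.
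4. Keep wells with a clear leukocyte identity and enough non-globin reads. Globin alone does not make a cell erythroid, and deleting all positives could cost a large part of your experiment.
5. Add tier as a categorical covariate when testing expression or detected genes, for example `response ~ treatment + tier + (1 | mouse)`. This is the essential change to your analysis.
6. Tabulate tiers by mouse, plate and treatment to expose confounding. Confirm that clusters do not track tiers and that your main effects remain in globin-free wells.

Evidence for the frequency is thin and the gain from adjustment is unmeasured, so count your own positives and compare fits with and without tier. Tiers could reflect red-cell maturity, so avoid reading them as cell counts. A Ter119 exclusion gate might help next time, but pilot it first.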